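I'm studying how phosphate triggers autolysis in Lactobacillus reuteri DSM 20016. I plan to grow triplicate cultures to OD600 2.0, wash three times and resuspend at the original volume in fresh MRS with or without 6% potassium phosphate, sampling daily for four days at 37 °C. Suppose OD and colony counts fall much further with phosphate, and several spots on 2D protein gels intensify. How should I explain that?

Imagine that you report phosphate-triggered autolysis, the triplicates agree, and someone later gets the same lysis with an unrelated buffer. The step your control could not see would be the resuspension in fresh MRS. Washing removes the old acid, but you then give a dense culture about 20 g/L of glucose, from which it can make roughly 0.1 M lactic acid. The control will probably fall to around pH 4 to 4.5 within a day.

Six percent potassium phosphate is roughly 0.35 to 0.45 M, enough to absorb that acid. With the dibasic salt or a neutral mixture, the treated culture should stay around pH 6 to 7. The monobasic salt would leave a much smaller gap, so the form matters. Cell wall hydrolases of lactobacilli generally work better near neutrality than at pH 4, so a two-unit gap could account for the whole effect. Buffered cells can exhaust their sugar and lyse, while acidified cells stay optically intact even as they die.

You are also adding roughly 0.4 to 0.7 M potassium. That much salt can itself affect autolysis and induce stress proteins, although I would suspect pH first. The gel spots cannot separate these causes, since they could reflect pH, salt, starvation or simply the proteins that remain after others leak out.

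I would describe your result as greater death and probable lysis in high-phosphate medium, most likely because buffering keeps autolysins active, with no phosphate-specific trigger yet shown. Measure pH at every sampling and during the first day. Add a culture without extra phosphate held at the treated culture's pH by titration, a phosphate culture acidified to track the control, and a pH-matched KCl culture. Confirm lysis by DNA or cytoplasmic enzyme release. Attribute the lysis and spots to phosphate only if they persist against the pH- and salt-matched comparisons.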